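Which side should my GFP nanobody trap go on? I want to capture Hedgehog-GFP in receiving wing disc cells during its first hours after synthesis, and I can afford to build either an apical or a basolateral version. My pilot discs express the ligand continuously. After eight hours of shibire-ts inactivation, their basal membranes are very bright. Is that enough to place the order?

Most people would order the basolateral trap, but your basal signal may reflect old protein or accumulated dose. Hedgehog induced together with the block instead forms apically biased puncta without basal buildup.

Repeat the pilot with Gal80ts and wild-type Dynamin in producing cells, shifting from 18°C to 32°C to start expression and block together. After eight hours, fix promptly and image the full depth at 0.5 µm spacing, alongside uninduced controls. Choose from XZ views. Apical is likelier, although the bias is qualitative, basolateral puncta also occur, and accumulation does not prove a route.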